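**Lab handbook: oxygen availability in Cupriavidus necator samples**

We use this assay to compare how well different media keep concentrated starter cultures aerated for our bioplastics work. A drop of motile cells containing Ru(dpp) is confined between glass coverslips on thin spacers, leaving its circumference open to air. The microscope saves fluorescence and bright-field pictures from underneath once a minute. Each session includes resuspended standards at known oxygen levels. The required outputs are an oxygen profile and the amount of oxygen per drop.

Steps 3 and 4 have the greatest effect on the result.

1. **Check the culture's behaviour.** Cells must swim in air and stop without oxygen. We borrow this assumption from E. coli, so test it in each medium. Cells that sink for other reasons tell us nothing about anoxia.

2. **Calculate L = √(D·c_sat/(k·n)).** Use oxygen diffusivity D, air-saturated concentration c_sat, the culture's own per-cell uptake k and density n. A radius greater than L warns that the interior may become depleted.

3. **Mark the dense core on every bright-field picture.** Confirm loss of swimming with a high-power objective. Bright field locates the core independently of the dye, and fresh outlines follow its growth or erosion.

4. **Record the core as "inferred anoxic" and do not convert it.** Fallen cells lie between the objective and the dye, weakening the signal just as oxygen would. Neither resuspended standards nor depth-averaged transmission reliably accounts for this. Convert the full drop only when no core is present.

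5. **Average the motile shell by distance from the air, after subtracting background.** Cells there remain vertically mixed, like the standards. Annotate the concentrated band at the interface, which may scatter too.

6. **Apply c/c_sat = (F₀/F − 1)/(F₀ − 1).** Here F = I/I_air and F₀ = I_anoxic/I_air. This assumes linear Stern–Volmer behaviour, so fit an empirical curve if the standards require one. Never rescale the rim to 100%, because interfacial transfer can limit supply.

7. **Integrate over the shell's volume only.** Including core pixels would add fictitious oxygen and could make a poorly aerated sample look good.

8. **Review before filing.** The first shell width should be close to L, and oxygen should be almost gone at its inner limit. A rise beyond that point indicates scattering, since glass is impermeable. Avoid gas-permeable covers for this reason. The bias remains unquantified, so arrange lifetime imaging if a decision depends on the true core concentration.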